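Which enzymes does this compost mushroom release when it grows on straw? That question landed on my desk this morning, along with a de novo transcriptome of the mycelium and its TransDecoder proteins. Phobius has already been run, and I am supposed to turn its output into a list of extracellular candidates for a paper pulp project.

I should revisit proteins with an early helix and no signal peptide before discarding them. TransDecoder can start upstream of the true start codon, and the extra residues can make Phobius mistake a signal peptide for a transmembrane helix. I will trim each to the closest methionine upstream of its helix, rerun Phobius, and add those that gain a signal peptide before removing membrane proteins. The error rate is unknown and real anchors can slip through, so I will flag these additions and check that fungal homologs start nearby.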